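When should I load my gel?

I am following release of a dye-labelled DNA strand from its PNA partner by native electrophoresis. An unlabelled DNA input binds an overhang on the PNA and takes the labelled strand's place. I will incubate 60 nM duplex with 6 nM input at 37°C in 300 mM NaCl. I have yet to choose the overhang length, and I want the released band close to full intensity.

Most people would try six bases and a two-minute incubation, borrowing all-DNA rules. That would catch very little product. Displacement from PNA is much slower, probably partly because strong PNA–DNA pairs must break. Its rate keeps rising through ten toehold bases and only approaches 10⁵ M⁻¹s⁻¹.

Use ten bases. With duplex concentration R in excess, 90% release takes 2.3/(kR). At 60 nM, that is about six minutes optimistically, or 21 minutes at 3 × 10⁴ M⁻¹s⁻¹. Sequences and labels can shift this, so first load reactions staggered over an hour beside a heat-annealed endpoint control.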